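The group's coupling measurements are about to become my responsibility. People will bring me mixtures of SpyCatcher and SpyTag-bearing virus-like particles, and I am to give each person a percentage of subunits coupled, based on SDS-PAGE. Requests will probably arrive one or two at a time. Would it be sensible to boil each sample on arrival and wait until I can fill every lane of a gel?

I can't count on boiling to hold the number still. Prolonged storage in SDS pushes apparent coupling upward for original SpyCatcher with tagged norovirus-like particles. My source is bench experience, not published data, and I'll treat other combinations as possibly affected. Late conjugate would look identical to the product people want measured. To allow storage, I'd need stored and fresh aliquots to agree, plus no conjugate from partners boiled separately, mixed and stored the same way. Empty lanes are cheap, so I'll set up booked gel slots and load every sample as soon as it is boiled.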